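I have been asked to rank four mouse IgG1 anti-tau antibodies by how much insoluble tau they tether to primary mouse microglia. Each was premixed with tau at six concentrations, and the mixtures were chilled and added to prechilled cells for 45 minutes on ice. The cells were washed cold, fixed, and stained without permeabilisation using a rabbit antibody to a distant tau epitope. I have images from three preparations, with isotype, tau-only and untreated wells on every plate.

Before choosing a score, I should think about what can make one of these cells bright. When microglia sit in a low dose of tau for hours at 37°C, the stain shows what went in minus what was degraded. An IgG1 that engages Fcγ receptors can then leave cells dimmer than control by promoting lysosomal clearance, while an effectorless one lets tau pile up. With that design I would score tau lowering, because brightness could reverse the order.

These cells, though, stayed on ice until fixation. Internalisation and lysosomal digestion are essentially stopped at that temperature, and the stain was applied to the cell surface. Nothing has had a chance to clear the bound tau. More signal means more tethered tau, so I will rank by brightness as usual.

1. I will outline intact cells with the same settings in every well and check that the images are not saturated.
2. I will measure integrated tau fluorescence per cell and subtract the value from untreated wells on that plate.
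3. At each concentration, I will subtract the matched isotype value to get antibody-dependent binding. The isotype wells should resemble the tau-only wells.
4. I will plot binding against concentration for each preparation, treating the three preparations as my replicates.
5. I will put first the antibody with the highest binding across the range, and report ties wherever the order changes between preparations.

The rabbit detector lets the secondary antibody distinguish tau staining from the mouse candidates, and its distant epitope makes competition unlikely. I will also look through a few fields to make sure that aggregates stuck to the plastic are outside my cell outlines.

My report will describe the result as a ranking of surface binding, which is what was requested. The brightest antibody goes at the top.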